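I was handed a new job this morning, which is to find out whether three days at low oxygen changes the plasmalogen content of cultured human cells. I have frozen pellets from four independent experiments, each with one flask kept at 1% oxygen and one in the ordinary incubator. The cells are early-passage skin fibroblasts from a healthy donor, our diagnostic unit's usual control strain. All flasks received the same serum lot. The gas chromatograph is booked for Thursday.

Most people would start by measuring dimethylacetal ratios and comparing each treated flask with its untreated partner. That assumes the untreated cells make a normal amount of plasmalogen, so I should consider whether they do.

The assumption fails in the SV40 large T-immortalized hepatocyte line IHH. It lacks the import receptor PEX7, so alkyl-DHAP synthase stays outside peroxisomes and plasmalogens are depleted before any treatment, even though catalase staining looks fine. I would also hesitate over an unmeasured HepG2 stock, since those can be very low in plasmalogens.

My pellets are control skin fibroblasts, the very reference against which I would check those lines. The untreated flasks are a sound baseline, and I have no reason to add import staining or PEX7 tests. I will run the ordinary assay.

1. I will code the pellets and process them in one batch, together with a reagent blank.
2. I will heat them in acidic methanol, which turns the vinyl ether-linked chains of plasmalogens into dimethylacetals and the ester-linked chains into fatty acid methyl esters.
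3. I will extract the products into hexane, inject them in random order and identify the peaks against standards.
4. For each sample, I will divide C16:0 dimethylacetal by C16:0 methyl ester, and do the same for C18:0.
5. Within each experiment, I will divide the low-oxygen ratio by its partner's ratio. I will report all four fold changes with their geometric mean and confidence interval, counting experiments as the replicates.
6. I will look at the methyl ester peaks too, since a ratio can move through its denominator.

A consistent difference can then be read as a response to low oxygen in this strain. Thursday's booking stands.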